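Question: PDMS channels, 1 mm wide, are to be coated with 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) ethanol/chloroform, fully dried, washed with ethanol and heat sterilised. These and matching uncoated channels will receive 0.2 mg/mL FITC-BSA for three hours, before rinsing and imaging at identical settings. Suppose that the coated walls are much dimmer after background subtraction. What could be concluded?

Model answer: A physically deposited layer is being washed before use, which raises the question of its attachment. Layers applied without swelling the substrate are probably poorly anchored. Thus this MPC polymer, applied from pure ethanol, can leave PDMS binding protein much as before.

That difficulty requires a solvent that barely swells PDMS, whereas this one is nine parts chloroform. It swells the rubber, probably trapping chains during drying, and gives blocking known to withstand ethanol and heat.

The straightforward reading therefore holds: the coating reduces albumin adsorption after this cleaning. Report the residual adsorption as (coated − background)/(uncoated − background), and keep the procedure as written.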